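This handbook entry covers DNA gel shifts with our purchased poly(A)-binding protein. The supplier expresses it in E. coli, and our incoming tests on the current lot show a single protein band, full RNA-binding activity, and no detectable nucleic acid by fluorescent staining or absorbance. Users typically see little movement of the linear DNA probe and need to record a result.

1. Check that your tube belongs to the tested lot. Bacterial RNA can mask DNA binding when it co-purifies with a protein, which warrants comparing RNase-treated and untreated samples. This lot has no detectable RNA, so use it as supplied.
2. Run the standard dilution series against fixed DNA, with each component also loaded alone, so that any new band can be assigned.
3. Record weak or absent binding as observed, because nothing suggests blocked binding sites. Note the buffer and concentration range, since the conclusion applies only to those conditions.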